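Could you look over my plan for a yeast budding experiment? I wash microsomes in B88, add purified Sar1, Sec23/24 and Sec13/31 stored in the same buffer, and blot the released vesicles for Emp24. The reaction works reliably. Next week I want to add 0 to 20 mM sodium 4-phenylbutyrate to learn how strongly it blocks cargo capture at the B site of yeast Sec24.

Change the buffer first. B88 contains about 160 mM acetate, which can bind the B-site arginines that recognize carboxylates on export signals and your drug. Competition could weaken baseline capture and understate inhibition.

Use 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2 for the reaction, final microsome wash and resuspension. Exchange the coat proteins into chloride, and balance the drug's sodium with NaCl. This recipe comes from mammalian cells, so confirm that your microsomes bud. The size of the interference is unknown, so compare both anions at equal ionic strength, with and without drug.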